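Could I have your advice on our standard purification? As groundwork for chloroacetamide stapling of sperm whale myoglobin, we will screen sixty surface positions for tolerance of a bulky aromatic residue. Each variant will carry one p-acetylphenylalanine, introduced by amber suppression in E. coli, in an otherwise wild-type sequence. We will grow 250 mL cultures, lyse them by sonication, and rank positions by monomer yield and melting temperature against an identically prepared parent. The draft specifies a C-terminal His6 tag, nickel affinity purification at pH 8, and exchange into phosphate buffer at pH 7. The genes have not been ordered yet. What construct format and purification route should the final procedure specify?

We can start with what nickel purification needs: a soluble protein, an accessible tag and nothing that reacts during a few hours at pH 8. Myoglobin fits well, so we should look at what the substitution adds. Amber suppression produces chains that stop at the chosen codon, but these lack a C-terminal tag and should wash away. That is especially useful for late positions, where truncated and complete proteins would be hard to separate by size.

The mention of chloroacetamide might make us worry about alkylating cysteines or the histidine tag at alkaline pH. But these sixty proteins contain no chloroacetamide. They carry an aryl ketone, which is stable in ordinary phosphate and imidazole buffers, and any imine formation with lysines is slight and reversible in water. We gain nothing by designing this purification around chemistry that is absent.

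Could the tag distort our ranking? It may shift the melting temperature a little, but the parent carries it too, and any local interaction should be small beside the destabilisation we want to detect. Cleaving it would add variable recovery to a screen that scores yield. Yield will partly reflect suppression efficiency at each codon, although no other purification would remove that effect, and melting temperature gives us a separate view of tolerance.

Heme is the one property that the parent may not control for. Apomyoglobin melts well below the holoprotein, nickel captures both, and variants expressed at different levels could be loaded differently. We can see that in the same absorbance spectrum we would take to measure concentration.

Let's order the genes with the C-terminal His6 tag and keep nickel purification at pH 8, followed by exchange into phosphate at pH 7. We can be confident in that route. Uneven heme loading is a modest risk, so we should compare each preparation's Soret-to-280 nm ratio with the parent's before ranking.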